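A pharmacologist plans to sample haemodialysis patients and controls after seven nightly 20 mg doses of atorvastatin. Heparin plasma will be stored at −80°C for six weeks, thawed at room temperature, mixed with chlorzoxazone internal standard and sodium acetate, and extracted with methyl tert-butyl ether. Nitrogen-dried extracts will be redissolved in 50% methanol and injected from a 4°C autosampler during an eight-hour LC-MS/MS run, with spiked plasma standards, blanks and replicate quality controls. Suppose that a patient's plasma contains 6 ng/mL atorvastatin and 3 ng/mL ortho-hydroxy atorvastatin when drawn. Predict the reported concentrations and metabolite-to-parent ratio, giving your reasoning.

The report should show about 6 ng/mL atorvastatin and 3 ng/mL ortho-hydroxy atorvastatin, giving a metabolite-to-parent ratio near 0.5. Ordinary assay error is roughly 10–15% on each concentration.

Degradation would change this only if an appreciable fraction were lost, and would skew the ratio only if the two compounds were affected unequally. These conditions offer little opportunity. Six weeks at −80°C effectively halts enzymatic and chemical reactions. The acids can interconvert with their lactones, but substantial conversion needs prolonged warmth or harsh pH, and an ordinary thaw followed by acetate-buffered extraction supplies little of either. Drying under nitrogen limits oxidation, and eight hours at 4°C is a short wait for extracts separated from plasma enzymes. The standards also undergo the same extraction and wait, while the replicate quality controls would reveal drift during the run.

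Reading each compound against its own spiked plasma curve accounts for extraction losses, so the reported values should closely reflect those at the time of sampling.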